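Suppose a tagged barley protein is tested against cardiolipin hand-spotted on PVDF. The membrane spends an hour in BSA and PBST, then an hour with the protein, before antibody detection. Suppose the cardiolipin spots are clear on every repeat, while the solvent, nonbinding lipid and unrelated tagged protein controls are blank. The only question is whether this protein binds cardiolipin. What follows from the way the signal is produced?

A spot appears when enough protein stays bound to exceed the detection limit. Blocking hand-spotted PVDF first can lower the signal, so real binding may appear faint, erratic or absent. That is why the default is one 1.5-hour incubation with blocker and protein together, whose gain may partly reflect time.

Here the signal already clears the limit on every repeat, with blank controls. Increasing it would leave the answer unchanged. Keep the existing protocol, score the overlay positive, and confirm the pair by liposome sedimentation, as for any new interaction.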